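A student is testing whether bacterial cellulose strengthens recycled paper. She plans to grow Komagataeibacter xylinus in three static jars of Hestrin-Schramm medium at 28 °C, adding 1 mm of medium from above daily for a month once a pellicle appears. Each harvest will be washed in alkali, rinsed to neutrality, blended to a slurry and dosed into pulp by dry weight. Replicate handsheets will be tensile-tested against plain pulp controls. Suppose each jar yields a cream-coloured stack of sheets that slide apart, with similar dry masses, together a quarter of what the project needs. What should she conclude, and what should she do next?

The loose sheets most likely come from the feeding method. Medium added from above supplies sugar, but it also covers the pellicle and creates a fresh air–liquid surface. Because Komagataeibacter makes cellulose where oxygen is plentiful, a new sheet can form there with few fibres tying it to the one beneath. That would matter if an intact membrane were needed, but this material is going into a blender. Any strengthening will come from fibrils bonding to pulp fibres, which does not depend on how well the original layers adhered.

The cream colour is expected from cells and the yeast extract and peptone in the medium. Contamination seems unlikely with three similar harvests and no mention of fuzzy or discoloured growth. Cell residues could inflate the dry weight or act as a glue in the paper, but the alkali wash removes them. Leftover alkali could itself swell the pulp fibres and alter their bonding, but rinsing to neutrality deals with that. Dosing by dry weight likewise removes differences in water retention.

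Only the shortfall needs action. Static production depends largely on surface area, and the similar masses suggest that each jar will fairly reliably supply a twelfth of the requirement per month. Changing the feeding or shaking the cultures might raise output, but would take time to test and could produce cellulose unlike that already collected.

She should conclude that the cultures worked and that the harvest is usable, with its effect on paper still to be tested. The next step is to keep this material and run nine more identical jars in parallel on the same schedule, then pool the washed harvests and make the handsheets as planned.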